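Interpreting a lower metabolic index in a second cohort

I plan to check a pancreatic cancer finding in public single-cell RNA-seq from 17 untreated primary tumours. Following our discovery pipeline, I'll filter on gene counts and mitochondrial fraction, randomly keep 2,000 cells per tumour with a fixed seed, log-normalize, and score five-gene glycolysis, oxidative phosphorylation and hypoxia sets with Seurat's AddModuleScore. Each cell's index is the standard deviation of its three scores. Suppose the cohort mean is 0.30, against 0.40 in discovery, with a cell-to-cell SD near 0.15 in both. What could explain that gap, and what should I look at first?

AddModuleScore subtracts the average expression of control genes from that of your gene set, drawing the controls from expression bins defined within the dataset. Your index therefore measures how unevenly three small gene sets stand out against that cohort's own background. It depends on which cells are present and how well their transcripts were detected, and a lower value does not by itself mean lower metabolic activity.

Could the random subsample have produced the gap? With 34,000 cells and an SD of 0.15, the subsampling error of the mean is roughly 0.15/√34,000, or 0.001. Your gap is about a hundred times larger, so another seed would give essentially the same result.

The plausible explanations are cell composition, technical differences and real differences between patients. Pancreatic tumour samples vary greatly in their proportions of malignant, stromal and immune cells. Sequencing depth and chemistry change dropout, to which five-gene scores are sensitive, while tissue handling can alter hypoxia transcripts.

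Look first at the index by cell type, plotting one mean per tumour in each cohort. If matched cell types agree, composition explains the gap. If they still differ, downsample to comparable UMI counts and score the cohorts together so that they share control genes. A difference that persists in malignant cells, tested with tumours as the replicates, is then worth examining against stage and treatment history.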